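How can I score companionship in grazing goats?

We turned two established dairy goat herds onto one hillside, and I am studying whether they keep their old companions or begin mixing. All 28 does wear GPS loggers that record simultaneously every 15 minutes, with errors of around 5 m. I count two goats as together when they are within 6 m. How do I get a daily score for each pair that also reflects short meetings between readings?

Fit a continuous-time movement model to each doe and predict everyone's position at the same one-minute steps. Mark a quarter-hour as positive if the pair is within 6 m at any step, then count positive quarter-hours per day. Make a second score from the logger readings alone.

The essential job is to compare those scores for every pair. You might expect the modelled one always to be higher, since it gets fifteen chances per block. However, a fitted path need not touch the recorded points, and nothing in the fit holds two friends together. With your cutoff so near the logger error, a small shift can separate them. Neighbouring predictions are strongly correlated, so they may stay separated for the whole block. Old companions can lose more meetings than they gain, while near-strangers have little to lose. That could resemble old bonds dissolving.

Summarise changes within and across herds separately, inspect predicted distances wherever the readings show goats together, and present both scores where herd-mates decline. Repeat with other cutoffs before concluding anything about mixing.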